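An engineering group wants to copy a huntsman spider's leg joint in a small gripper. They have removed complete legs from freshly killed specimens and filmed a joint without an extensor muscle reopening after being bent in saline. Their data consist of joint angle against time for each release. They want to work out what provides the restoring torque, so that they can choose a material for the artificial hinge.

Begin with what a bend does. Flexion through an angle θ deforms joint tissue and displaces a fluid volume of about aθ, where a is volume per radian. If a narrow coxa retains the hemolymph, pressure rises by P = aθ/C, where C is the leg's volume compliance. That pressure contributes torque aP. With joint stiffness k, a simple linear model gives:

Restoring torque = kθ + aP = (k + a²/C)θ.

Both terms behave like springs, and neither needs the trunk. Whole-leg films therefore cannot separate them.

To expose k, make P vanish. Remove the coxa and repeat the same bend, watching for abrupt slowing. Then cut both adjoining segments at mid-length and leave them open. Rapid extension now supports elasticity, while its disappearance suggests that trapped fluid did most of the work. If recoil survives, sever the ventral membrane, preserving the dorsal hinge, to test whether it is the spring.

Return times also depend on drag and leakage, so their ratios cannot apportion torque. Experimental support is still scant, and cutting may alter k. Before choosing a material, measure torque over a range of angles at controlled pressures.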